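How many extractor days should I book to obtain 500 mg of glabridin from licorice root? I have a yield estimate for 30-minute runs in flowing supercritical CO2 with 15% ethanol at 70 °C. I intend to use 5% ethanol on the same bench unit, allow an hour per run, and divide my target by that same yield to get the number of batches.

That could leave you short of batches. In marigold ester extraction, reducing ethanol lowers the yield plateau, and doubled time doesn't recover the loss. Findings vary between labs, so check your licorice first.

Assay timed fractions over an hour at each ethanol level and plot cumulative glabridin. If the 5% curve flattens low, expect little from waiting and use 15%. If it keeps rising, extend only while the late yield justifies the time and solvent. Divide 500 mg by your chosen run's measured yield, round up, and book that many batches.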